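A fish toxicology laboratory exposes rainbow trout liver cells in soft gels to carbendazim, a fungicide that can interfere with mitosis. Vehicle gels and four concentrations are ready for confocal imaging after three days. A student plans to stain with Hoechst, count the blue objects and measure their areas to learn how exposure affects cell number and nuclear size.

**1. Why could the student's plan mislead?**

It requires every cell to show exactly one nucleus. After mitotic disruption, fragments may inflate the count, while cells without nuclear signal drop out of both the count and the size measurements. A dead-cell dye may miss them because their membranes can remain intact. Cells must therefore be defined by a whole-cell stain.

**2. What procedure should replace it?**

Stain live gels for 30 minutes with 2 µM calcein-AM and 4 µM ethidium homodimer-1, including 5 µg/mL Hoechst 33342 for the final 8 minutes. Acquire stacks with transmitted light too.

Outline bodies from calcein without nuclear seeds or roundness limits. Add ethidium-positive cells and flag bodies found only in transmitted light. Enter one row per body, recording the number and size of inseparable colonies separately.

Segment DNA on its own and allocate each piece to the body around it. Base thresholds on background and vehicle cells at the same depth, and inspect exposed cells before setting debris cutoffs. Record fragment number, total nuclear size and a status of intact, fragmented or undetectable. Retain undetectable cases with size and shape missing.

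For each gel, report total cells, the fragmented fraction and f = cells without detectable nuclei / all cells. Always show f with nuclear measurements, which cover only 1 − f of the population.

**3. How should the result be checked and interpreted?**

Compare it with blinded manual body counts in every condition, expecting f near zero in vehicle. Look through whole stacks for out-of-plane nuclei, and image exposed, unstained gels for compound fluorescence.

Signal loss can affect about half of cells with some treatments, but evidence is limited and may not transfer to trout. Confirm any loss with another DNA dye or lamin staining after fixation, since quenching, uptake or efflux could explain it. Calcein positivity does not establish the ability to divide.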